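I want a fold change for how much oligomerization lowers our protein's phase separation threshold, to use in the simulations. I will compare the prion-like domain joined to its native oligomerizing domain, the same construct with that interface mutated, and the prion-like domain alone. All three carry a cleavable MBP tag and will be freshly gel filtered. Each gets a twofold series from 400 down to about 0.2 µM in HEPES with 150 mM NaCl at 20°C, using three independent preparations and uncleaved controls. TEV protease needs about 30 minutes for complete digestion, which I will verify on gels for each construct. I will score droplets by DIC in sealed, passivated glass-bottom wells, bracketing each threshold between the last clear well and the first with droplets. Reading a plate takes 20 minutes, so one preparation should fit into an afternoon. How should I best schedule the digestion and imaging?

A complete digest tells me when the protein becomes free to condense, but not when droplets will be visible. Near the threshold, nucleation can be slow, and small droplets need time to grow and settle onto the glass. Oligomerization may speed nucleation as well as lower the equilibrium threshold. If I read at 30 minutes, slower constructs could look clear at concentrations where they will eventually separate. Each miscalled well would double a threshold, and I would feed a difference in speed into the simulations as a difference in stability.

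The 20-minute read adds to this, since the last wells would be much older than the first. Staggering the protease would equalize their ages, but only repeated readings can show that the boundaries have stopped moving. Waiting should cost little in sealed, passivated wells, which limit evaporation and surface losses. Prion-like domains can mature into aggregates, however, so I need early images too and cannot count irregular solids as droplets.

What else changes along the dilution series? Cleavage leaves one free MBP for every protein molecule, reaching about 17 mg/ml in the top well. That occupies only around 1% of the volume, so crowding should be slight, but weak interactions with the prion-like domain could shift a threshold lying in the hundreds of micromolar. A low threshold would be almost untouched, so the error would not cancel in my ratio, and uncleaved controls would not reveal it. The same TEV addition throughout keeps its storage buffer constant, and the gels cover unequal cleavage.

I will start all three constructs together for each preparation, hold them at 20°C, and read in the same order at about one, four, eight and 24 hours. I will take the fold change, as a bracketed range, only once all three boundaries hold across successive late readings. If a threshold lies in the top few wells, I will repeat its bracket with extra MBP to see whether it moves. I expect overnight to suffice, but cannot count on an afternoon.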